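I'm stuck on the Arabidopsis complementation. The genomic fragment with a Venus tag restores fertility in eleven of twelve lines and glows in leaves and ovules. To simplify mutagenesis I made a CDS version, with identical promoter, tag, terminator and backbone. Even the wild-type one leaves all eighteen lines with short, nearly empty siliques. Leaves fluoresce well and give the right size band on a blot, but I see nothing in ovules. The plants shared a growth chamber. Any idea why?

My best bet is that you removed an intronic element needed for expression in ovules. The introns are what differs between your constructs, eighteen lines rule out position effects, and the leaves show that the CDS makes full-length protein. Intronic control is well established in Arabidopsis, with the second intron of AGAMOUS the classic example.

There are two other reasonable possibilities. Introns may boost expression generally, leaving ovules below threshold without them, in which case restoring the first intron often helps. Or ovules may need a different splice form or transcription start, which you can check in floral RNA-seq data.

To separate these, run Venus RT-qPCR on leaves and unfertilized pistils from a few lines of each construct. Loss only in pistils suggests a tissue-specific element, while a drop in both suggests general enhancement. Normal RNA points toward isoform or translation problems, though the pistil wall can mask an ovule loss. Then restore introns in their native positions, starting with the first or largest, and score ovule fluorescence and seed set in T1 plants.

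Unless the regulation interests you, I'd simply mutagenize the genomic construct, since mapping costs months. Make the changes in a small subclone, keep clear of splice junctions, swap the fragment back and sequence the whole plasmid.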